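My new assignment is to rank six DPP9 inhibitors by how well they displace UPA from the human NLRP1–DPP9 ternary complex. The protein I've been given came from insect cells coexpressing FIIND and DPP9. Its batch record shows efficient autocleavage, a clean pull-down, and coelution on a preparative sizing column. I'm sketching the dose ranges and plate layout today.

I may have nothing to displace. FIIND stays assembled after cutting itself, leaving hardly any UPA free to enter DPP9. Loose binary binding would explain this whole record, and it survives Val-boroPro, so good inhibitors could look inactive.

I'll remake the batch with separately expressed SUMO–UPA, fused exactly at residue 1213. Since others report mixed outcomes, I'll test old and new material by SEC–MALS. The old should dissociate to DPP9 dimer, around 200 kDa. The plates can wait until the new one shows a front peak around 250–265 kDa.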